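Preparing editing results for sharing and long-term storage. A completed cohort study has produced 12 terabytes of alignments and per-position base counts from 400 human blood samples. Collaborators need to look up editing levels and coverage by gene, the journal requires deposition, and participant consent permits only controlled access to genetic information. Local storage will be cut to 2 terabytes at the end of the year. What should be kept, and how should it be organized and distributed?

Deposit the reads in a controlled-access archive such as EGA or dbGaP, keep compact editing tables locally, and delete the bulk intermediates once the deposit is verified.

1. Start the submission now, because approvals and transfer can take months. Confirm that the consent covers your chosen archive, and arrange a data access committee and use agreement. Journals generally accept a controlled-access accession.

2. Archive one complete copy of the reads, as FASTQ or lossless CRAM including unmapped reads. CRAM is typically 30 to 50% smaller than BAM, but you must preserve the exact reference genome. Deposit the processed tables and sample metadata too.

3. Reduce the per-position counts to your called sites plus covered catalogue sites, such as those in REDIportal. Keep edited and total read counts for every sample, even where nothing was called, so that zero editing is distinguishable from no coverage. Save per-gene coverage and Alu editing indices as well.

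4. Store these as Parquet files, split by chromosome and sorted by position, with separate site annotation and sample tables. Expect gigabytes to tens of gigabytes. DuckDB handles gene lookups from R or Python, while tabix-indexed text suits command-line users. A small authenticated Shiny app is worthwhile if collaborators don't code.

5. Share in two tiers. Individual-level tables stay under controlled access, because base counts can reveal genotypes. Cohort summaries can go on Zenodo with a DOI if your ethics and data protection teams agree, after removing SNP-overlapping sites and small groups.

6. Keep the tables, quality reports, reference, annotation, code and software container locally as a versioned release, with a second secure copy elsewhere. Hold the participant key separately.

Before deleting anything, verify all checksums, then retrieve a few samples from the archive and reproduce their editing values. If acceptance might slip past December, or you expect to realign, put encrypted CRAMs on approved tape or cold cloud storage, allowing for retrieval fees.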